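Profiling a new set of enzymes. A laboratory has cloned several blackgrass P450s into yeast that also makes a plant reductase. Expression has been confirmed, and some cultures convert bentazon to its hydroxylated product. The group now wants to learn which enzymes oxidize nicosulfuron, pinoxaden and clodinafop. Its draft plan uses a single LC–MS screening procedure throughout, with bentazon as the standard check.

Choose and validate the assay separately for each herbicide, using an enzyme known to oxidize that compound. A bentazon check cannot expose failures specific to other substrates.

Begin nicosulfuron in microsomes, since intact yeast may yield no product despite containing active enzyme. Poor uptake is suspected but unmeasured. Each 100 µL reaction contains 250 µg microsomal protein, 200 µM herbicide and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. Allow 20 minutes at 28 °C, or up to 120 for weak activity. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge and analyze promptly. Maize CYP81A9 serves as the positive control. Accept only NADPH-dependent product above empty-vector background, verified by accurate mass and fragmentation.

Pinoxaden and clodinafop can behave the other way around, yielding a little product in cultures and none in microsomes. Whenever microsomes have not been validated for a substrate, follow a negative by feeding induced cultures for 24 hours and comparing their supernatants with those of empty-vector yeast. This step must precede any verdict of inactivity, even for an abundantly expressed protein.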